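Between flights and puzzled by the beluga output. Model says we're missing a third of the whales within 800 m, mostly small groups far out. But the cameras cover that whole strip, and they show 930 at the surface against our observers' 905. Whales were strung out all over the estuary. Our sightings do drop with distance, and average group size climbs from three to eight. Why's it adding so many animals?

Most likely your observers are splitting strung-out whales into small groups nearby and lumping them far away. The model mistakes the shortage of distant small groups for missed whales and inflates 905 to about 1,350, although the cameras suggest you are seeing nearly everything at the surface.

- Before the next flight, total whales, rather than sightings, in 200 m bands for both observers and cameras. Similar, roughly flat totals support this explanation. Then check whether a few distant groups of eight appear as several small clusters in the photos.
- If the photos instead show distant groups that were never called, overcounting of other groups is masking real misses, so calibrate group sizes against the images.
- If camera totals also fall with distance, both methods may be missing whales, so have the outer images reread.

If the totals are flat, use an 800 m strip count or the camera count. Either still needs a correction for submerged whales.

For the remaining flights, agree one grouping rule for all distances, or tally whales by band, and note when you changed. Keep the cameras running with their clocks matched to the observers'.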